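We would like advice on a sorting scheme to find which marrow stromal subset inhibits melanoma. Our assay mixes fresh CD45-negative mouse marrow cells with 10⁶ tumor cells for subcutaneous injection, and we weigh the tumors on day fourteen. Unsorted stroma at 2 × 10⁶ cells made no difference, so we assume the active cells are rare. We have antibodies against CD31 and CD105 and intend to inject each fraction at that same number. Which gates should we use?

Establish a working dose before sorting, or you could discard an active fraction. Your null may reflect too much stroma: suppression can be distinct at 0.1 stromal cells per tumor cell, weak at 1, and lost at 2.

Test unsorted cells at those three ratios against tumor alone, keeping 10⁶ melanoma cells and using about twelve mice per group. Make 0.1 your main comparison, and replicate it, since findings differ between labs. If it holds, compare CD31-positive with CD31-negative cells at that dose, splitting the latter by CD105. The double-negative fraction is your likeliest candidate.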